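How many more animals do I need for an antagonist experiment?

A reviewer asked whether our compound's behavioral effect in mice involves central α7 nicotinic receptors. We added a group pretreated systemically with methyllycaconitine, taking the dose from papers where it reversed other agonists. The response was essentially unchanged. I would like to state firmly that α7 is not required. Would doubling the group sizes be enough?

Spend those animals on verifying brain blockade. Methyllycaconitine (MLA) reaches brain concentrations below a tenth of those in plasma, and even 10 mg/kg may leave roughly 85% of brain α7 receptors unoccupied. The competitive shift in agonist requirement is one divided by the unoccupied fraction, or about 1.2-fold. Leaving just 2% free would make it 50-fold. Larger groups would only measure a weak challenge more precisely, and success against other agonists does not validate the dose for yours.

First, pick a blocker with high brain occupancy. NS-6740 desensitizes α7 while barely opening the channel, and 10 mg/kg under the skin should come close to saturation.

Second, establish in vitro that it suppresses the α7 currents your compound evokes. Screen it against your compound's other targets, remembering that micromolar concentrations inhibit 5-HT3A.

Third, and most importantly, measure occupancy yourself, ideally for both blockers. Occupancy data for MLA are scant, and experience is mixed across laboratories. Treat about four additional mice per dose, plus vehicle controls, with the route and interval used for behavior. Incubate homogenized forebrain for five minutes at 4°C with 0.5–1 nM tritiated A-585539, then filter. Subtract the counts remaining with excess MLA to obtain specific binding, and compute percent occupancy as 100 × (1 − treated/vehicle). Vary the incubation time too, because blocker that dissociates makes occupancy look too low.

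Fourth, pretreat with a nearly saturating dose, about 10 minutes ahead of a low compound dose that works consistently.

Fifth, include controls showing that the blocker stops an established α7 agonist on your schedule and does not itself disturb performance or exploration.

If the response disappears, α7 is implicated. If it survives verified blockade, you have evidence against α7, although knockouts are a useful check on signaling that bypasses channel opening. Without new experiments, tell the reviewer that your result cannot exclude brain α7.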